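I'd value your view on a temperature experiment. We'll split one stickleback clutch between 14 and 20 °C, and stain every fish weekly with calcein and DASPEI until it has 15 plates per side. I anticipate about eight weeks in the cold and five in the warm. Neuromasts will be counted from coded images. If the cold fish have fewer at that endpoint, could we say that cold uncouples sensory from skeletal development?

The usual objection would be that cold fish are simply less advanced, but comparing at equal plate counts deals with that.

I'm more concerned that your groups reach the comparison having been assayed different numbers of times. When a procedure affects its own later performance, the slower group accumulates more of that effect, which then looks like a response to treatment.

Your cold fish would have had about eight DASPEI baths, and the warm ones five. Repeated DASPEI is reported to make stickleback neuromast staining unreliable. If extra baths mean extra misses, you would see just this deficit with no uncoupling at all. The mechanism and onset are unknown, and other laboratories' results are mixed, so neither explanation could be dismissed.

Calcein can be repeated weekly for about two months, so let a calcein-only cohort at each temperature tell you when the endpoint is near. Then take separate fish, stain with 0.2% calcein for 10 minutes, and give those at 15 plates their sole DASPEI exposure, 0.025% for 15 minutes, a day or two later. To check the warning locally, carry a few siblings through your original schedule at each temperature and compare their counts at matched stages along the way. Base the temperature claim on the fish double stained once.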